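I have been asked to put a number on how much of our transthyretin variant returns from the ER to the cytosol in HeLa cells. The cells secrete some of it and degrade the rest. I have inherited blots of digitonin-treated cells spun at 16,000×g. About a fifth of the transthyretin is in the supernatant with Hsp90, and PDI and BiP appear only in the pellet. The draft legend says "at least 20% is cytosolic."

Some of this variant is secreted, so it rides in transport vesicles, and those can stay suspended at 16,000×g. PDI and BiP mostly remain in the ER, so their absence cannot exclude that cargo. The legend has the bound backwards: 20% is a ceiling on the free protein extracted.

I need a fresh extract. I will keep the first pellet and some supernatant, then spin the remainder at 100,000×g for 30 minutes at 4°C. The cleared liquid should retain Hsp90 and lack ERGIC-53, PDI and BiP.

Both supernatants then get trypsin, starting at 0.3 mg/ml for an hour at 4°C, with and without Triton X-100. Protein digested only with detergent was enclosed. If it resists both treatments, I will try detergent-free immunodepletion alongside an irrelevant antibody.

My number will be the cleared supernatant divided by that supernatant plus both pellets, in equal cell equivalents. It could barely change or fall to nothing. Before writing "returns from the ER," I also need evidence that the free protein has lost its signal peptide.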